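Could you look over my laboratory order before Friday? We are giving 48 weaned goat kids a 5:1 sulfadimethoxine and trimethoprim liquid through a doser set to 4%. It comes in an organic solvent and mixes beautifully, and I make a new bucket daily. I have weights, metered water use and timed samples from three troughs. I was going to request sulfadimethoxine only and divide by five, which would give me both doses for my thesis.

Add trimethoprim to the order for every trough sample, because 5:1 may no longer hold beyond the doser and pipes. Sulfadimethoxine can be on target with over nine-tenths of the trimethoprim missing, despite the solvent and a newly mixed bucket that looks perfect. Your system may lose less, but the evidence is sparse and only the assay will tell you.

Then treat the drugs separately: multiply each interval's mg/L by the litres drunk per kilogram, and total the day. If you cannot get the second assay, write "not determined" for the trimethoprim dose.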